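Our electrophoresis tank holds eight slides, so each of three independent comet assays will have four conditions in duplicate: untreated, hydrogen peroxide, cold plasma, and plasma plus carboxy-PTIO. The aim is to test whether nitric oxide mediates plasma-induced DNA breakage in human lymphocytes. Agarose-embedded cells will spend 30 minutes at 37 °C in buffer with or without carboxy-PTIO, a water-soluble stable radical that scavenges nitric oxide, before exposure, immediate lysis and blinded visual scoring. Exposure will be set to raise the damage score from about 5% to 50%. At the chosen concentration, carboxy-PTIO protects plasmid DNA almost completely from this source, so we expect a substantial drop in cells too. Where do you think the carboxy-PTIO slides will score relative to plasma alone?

A substantial drop requires that nitric oxide drives the breakage, that carboxy-PTIO intercepts it, and that the scavenger adds little damage of its own. The assay should be able to show such a drop. A score of 50% leaves room in both directions, blinding limits scoring bias, and immediate lysis limits repair.

Interception is plausible. A charged, water-soluble scavenger may enter cells poorly, but 30 minutes is ample for it to permeate thin agarose, where it can meet nitric oxide arriving from the plasma.

The least supported requirement is that the compound is harmless to lymphocytes. The plasmid result cannot establish this, because naked DNA has no metabolism or nucleases, and a radical that is stable in a bottle need not be inert around cells. Carboxy-PTIO reacts with biological reductants, so half an hour at 37 °C could weaken antioxidant defences or provoke breaks before exposure begins. Evidence on this is mixed, as the compound appears harmless or protective in some cells and assays. Its reaction with nitric oxide also yields nitrogen dioxide, which attacks thiols and membrane lipids. A concentration that protects plasmid could therefore injure cells, while plasma-derived peroxide could still break their DNA through intracellular iron.

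None of the four conditions would reveal this. A score near 50% could mean either that nitric oxide is irrelevant or that real protection was cancelled by the scavenger's own damage, and these are opposite answers to the question being tested.

Although the direction remains uncertain, I expect the carboxy-PTIO slides to score about as high as plasma alone, and possibly higher. I recommend replacing the peroxide pair in each run with carboxy-PTIO alone, identically incubated and sham-exposed. Plasma alone already shows that the assay detects breaks, and the same eight slides would then let you compare the damage plasma adds with and without scavenger, each against its own baseline.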